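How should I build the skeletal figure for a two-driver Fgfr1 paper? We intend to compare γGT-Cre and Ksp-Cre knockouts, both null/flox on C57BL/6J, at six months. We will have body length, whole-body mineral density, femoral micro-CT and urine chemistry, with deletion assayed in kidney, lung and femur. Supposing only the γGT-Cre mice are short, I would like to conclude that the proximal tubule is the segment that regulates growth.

That conclusion needs information about the spine, which your panel leaves out. With Fgfr1, γGT-Cre gives a spinal excision signal while long bone is negative. The evidence for the signal is thin, but the phenotype is clear. The mice are small, most have curly tails, and a little under half have vertebral deformities such as wedging and fusion. Deletion in cells that guide spinal development is one possible cause, as are tubule dysfunction and the transgene itself.

Ksp-Cre will not resolve this. It shows no detectable excision across a broad range of other tissues and leaves spine and tail normal, but it targets the distal tubule and produces its own calcium wasting and thinner femoral cortex. A difference between your lines need not be a difference between segments.

Here is what I would do.

1. Test kidney, spine and long bone as separate excision PCR samples from several mice per driver, with Cre-negative controls. Breed Cre-positive flox/+ animals for this, because the inherited excised allele in null/flox mice would make every tissue look positive.
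2. Check every tail and take a spinal radiograph of every mouse, as many mutants have no vertebral deformity. Show the frequency for each genotype, including Cre-only and Cre-negative null/flox controls.
3. Give limbs their own panel, alongside minerals and hormones. Do not equate a negative femur with a normal one, since γGT-Cre knockouts have reduced femoral trabecular bone for unknown reasons.

Negative, well-formed spines would reduce the concern, although bulk PCR can miss rare recombined cells. If you cannot sample spine, name the tissues you tested and say that spinal deletion is not excluded.

If you see spinal excision or malformation, mark spinal values, body length and whole-body density as potentially confounded. How much deformity distorts them isn't established. The first thing to try is an independent proximal driver that is negative in spine, where a persisting skeletal change with a comparable renal defect would point to the kidney. Until then, report the phenotype without assigning it to the proximal tubule.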